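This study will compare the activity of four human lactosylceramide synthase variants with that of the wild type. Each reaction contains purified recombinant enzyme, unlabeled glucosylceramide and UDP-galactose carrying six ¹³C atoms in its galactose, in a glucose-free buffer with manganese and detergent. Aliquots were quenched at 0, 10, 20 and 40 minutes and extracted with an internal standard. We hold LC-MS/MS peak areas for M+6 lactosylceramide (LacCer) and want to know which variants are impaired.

We will quantify M+6 LacCer and accept the glucose-free conditions as run.

Both choices would be a concern in living fibroblasts fed ¹³C₆-galactose. There, lowering glucose from 25 mM reportedly weakens labeling, perhaps because the cells lack fuel and building blocks. Cells also epimerize the labeled donor into UDP-glucose, which places most labeled LacCer at M+12.

Our reactions use purified enzyme with both substrates supplied. They have no metabolism for glucose to sustain, and the glucose residue in the product comes from ready-made, unlabeled glucosylceramide. Each product molecule therefore gains exactly one labeled hexose, and the standard analysis applies.

1. We will use the singly charged precursor at unlabeled m/z + 6.02.
2. We will convert its ratio to the internal standard into an amount using a calibration curve, then subtract the zero-time background.
3. We will fit amount against time over the linear range and divide the slope by enzyme mass.
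4. We will report each specific activity as a percentage of wild type, with uncertainty estimated from replicate reactions.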